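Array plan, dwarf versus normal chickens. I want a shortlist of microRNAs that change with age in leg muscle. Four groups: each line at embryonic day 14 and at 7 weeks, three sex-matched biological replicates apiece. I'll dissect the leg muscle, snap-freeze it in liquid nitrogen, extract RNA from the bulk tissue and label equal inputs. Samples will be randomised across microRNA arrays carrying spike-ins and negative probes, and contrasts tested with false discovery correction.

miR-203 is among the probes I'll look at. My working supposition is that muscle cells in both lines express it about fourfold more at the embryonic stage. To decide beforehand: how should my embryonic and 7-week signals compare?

If I imagine getting a misleading answer despite good spike-ins and negative probes, I end up back at the dissection, because neither control tells me which cells supplied the RNA.

Skin is my first thought, since epidermis is rich in miR-203. If it were, for illustration, a hundred times richer than embryonic muscle, a 1% contribution to the RNA would roughly double my embryonic signal. That would matter greatly with whole legs. But I am dissecting muscle, and by day 14 the skin is a distinct layer that peels away, with the epidermis on its outer face. Appreciable carryover should be an occasional accident, more likely to produce an erratic high sample than a consistent rise in both lines. It would also enlarge the difference I have supposed, leaving its direction intact.

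I also wonder about cell mixture, because embryonic muscle contains proportionally more connective tissue cells, and equal RNA inputs measure abundance relative to all the RNA present. To erase a fourfold difference through dilution, muscle cells would have to contribute only a quarter as large a share of the RNA in embryos as at 7 weeks. That seems implausible in tissue already full of myoblasts and young fibres. With rough shares of 65% and 85%, I would still see about threefold.

I therefore expect the embryonic miR-203 signal to be roughly four times the 7-week signal in both dwarf and normal birds, or about two log2 units higher, with little interaction between age and line. The measured gap may be somewhat smaller, particularly if the older samples sit near background. I would go ahead as planned, skinning the legs cleanly, and expect miR-203 to be a candidate that falls with age.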